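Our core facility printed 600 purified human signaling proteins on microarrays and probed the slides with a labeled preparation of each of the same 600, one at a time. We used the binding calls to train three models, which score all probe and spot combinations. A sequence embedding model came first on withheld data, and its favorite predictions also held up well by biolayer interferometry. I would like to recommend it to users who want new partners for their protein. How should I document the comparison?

Data like yours arise when one collection supplies both probes and spots, so every probe meets its own protein somewhere on the slide. Those cells form the matrix diagonal and report self-association. Because many proteins form homodimers, the diagonal is usually much richer in binders. A model can collect easy hits there, and interferometry can confirm them, without any user gaining a new partner.

Document the work in this order.

1. Divide the number of self-binders by 600, and the number of binding pairs of different proteins by 179,700, merging the two orientations. The ratio shows the diagonal's advantage. It can reach tens of times in two-hybrid maps, but you need to measure it for your arrays.

2. For each model, state how many top predictions, withheld hits and interferometry confirmations are self-pairs.

3. Make your main table an off-diagonal one. Strike self-pairs and training pairs from all candidates, strike self-binding from the withheld positives, and refill each list to its original length. Recalculate precision and precision-recall area. A user's query protein must also be dropped from its own ranking.

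4. Give self-binding a second table, comparing the models with randomly chosen self-pairs and with self-pairs sorted by their protein's number of training interactions.

5. Test for reliance on hubs. Rank pairs by the product of their training interaction counts, compare the models with that ranking within bands of connectivity, and note any dominant families.

6. Split the existing interferometry results by pair type. Give counts, positives/(positives + negatives) and confidence intervals, with failed runs and sensor-binding artifacts listed separately. If few pairs of different proteins were measured, the model is unvalidated for your purpose until you test its reranked list beside known binders and random pairs.

Base the recommendation on the off-diagonal results. A model that wins only the second table should be offered for predicting self-association.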